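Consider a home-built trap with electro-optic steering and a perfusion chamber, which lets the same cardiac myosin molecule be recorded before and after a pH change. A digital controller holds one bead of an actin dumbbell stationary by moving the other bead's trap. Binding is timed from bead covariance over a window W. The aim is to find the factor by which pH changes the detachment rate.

Covariance reports shared motion, which can briefly increase under feedback without release. If such spikes occur at rate s, apparent detachment occurs at roughly k + s. A shared s pulls the measured ratio, (k1 + s)/(k2 + s), toward one.

Windowing spreads a brief spike over roughly W, suggesting 2W as a working limit. Real rebinding can be equally quick, but release lets the steered bead's force relax, given appreciable load and fast feedback.

Hence, before filtering or measuring, bridge exactly those gaps shorter than 2W in which that force never reaches baseline. Vary the limit to test it.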